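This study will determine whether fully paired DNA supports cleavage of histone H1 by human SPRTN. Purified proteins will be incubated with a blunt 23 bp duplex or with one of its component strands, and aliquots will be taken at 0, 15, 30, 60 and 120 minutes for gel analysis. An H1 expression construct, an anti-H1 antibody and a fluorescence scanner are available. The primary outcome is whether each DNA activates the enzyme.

Bands in these reactions arise from cuts at different depths. Single strands yield larger fragments, whereas short blunt duplexes mainly release about 2 kDa from H1's C-terminus, leaving a protein that can look intact by western blot. We will therefore follow H1 carrying one Cy5 on a cysteine at its extreme C-terminus, with free dye removed. Tris-Tricine gels will be stopped with the front retained and scanned in full before staining. Accumulation of any product above no-DNA and no-enzyme controls, even the smallest peptide alone, will count as activation.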